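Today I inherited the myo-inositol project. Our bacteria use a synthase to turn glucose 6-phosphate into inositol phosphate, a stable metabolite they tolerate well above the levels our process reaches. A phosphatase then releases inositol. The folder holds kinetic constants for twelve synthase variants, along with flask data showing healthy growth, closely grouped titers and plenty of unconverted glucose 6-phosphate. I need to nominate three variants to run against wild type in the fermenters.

My instinct is to take the quickest synthases, since substrate is going unused. Is there any reason to distrust that?

There would be if the synthase made something damaging, as an acid reductase does when it releases aldehyde. High fermenter flux can then let a fast enzyme poison its own host, and I would want a sluggish variant with a normal flask titer among my candidates. But our intermediate is stable, and the cells tolerate more of it than they will encounter. Slowing its formation would protect them from nothing, so I will choose for speed.

I will work out v = kcat × S/(Km + S) for all twelve over the likely range of glucose 6-phosphate concentrations. Where the order depends on S, I will also look at kcat/Km and favor those that stay near the top throughout. The top three go into the fermenters with wild type. I will track inositol, substrate and cell density, and repeat the leading strain before recommending it.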